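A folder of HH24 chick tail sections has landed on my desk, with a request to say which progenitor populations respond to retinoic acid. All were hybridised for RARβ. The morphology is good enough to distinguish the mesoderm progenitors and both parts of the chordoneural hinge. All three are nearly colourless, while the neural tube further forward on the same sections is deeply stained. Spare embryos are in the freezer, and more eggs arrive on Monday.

A quick report saying that none of these populations responds would mistake a weak reporter for absent signalling. RARβ stays faint in the tailbud at this age even with retinoic acid at work. Having stained neural tube on the same section only reassures me about the hybridisation.

I need Crabp2 on the spare embryos. Its response elements are DR1/DR2, unlike the DR5 of RARβ, which might explain its better performance here, although that remains unproven. I will verify the template, then score each population in medial sagittal, lateral sagittal and transverse sections. At HH24, I anticipate staining in the mesoderm progenitors and neural hinge, with the distal notochord spared.

Monday's eggs will supply the essential control. Once they reach HH19-22, I will explant tailbuds and give them either vehicle or RAR and RXR antagonists at 5 µM for 24 hours, then stain them together. I will call a population responsive if blockade diminishes its Crabp2. For anything unstained I will write "no response detected", because Crabp2 may miss cells too.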